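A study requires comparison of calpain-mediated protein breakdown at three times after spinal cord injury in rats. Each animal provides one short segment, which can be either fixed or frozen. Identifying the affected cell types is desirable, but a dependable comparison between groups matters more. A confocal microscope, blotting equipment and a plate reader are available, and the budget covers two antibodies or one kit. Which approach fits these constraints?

I would freeze the segments and blot for alpha-II spectrin breakdown products. One antibody detects intact spectrin at about 240 to 280 kDa, the calpain product at 145 kDa and the caspase-3 product at 120 kDa. The 150 kDa band can come from either protease, so make 145 kDa your main readout.

- Collect equal lengths centred on the lesion and snap-freeze immediately. Include shams and keep dissection times consistent, because spectrin also breaks down after death. If the times are open, 2, 24 and 72 hours are reasonable, with roughly six to eight rats per group, subject to a power calculation.
- Homogenise in cold RIPA with protease inhibitors and 5 mM each of EDTA and EGTA to stop calpain working in the tube.
- Run about 10 to 20 µg on a 6% or 3 to 8% Tris-acetate gel, long enough to separate 145 from 150 kDa. Wet-transfer overnight in the cold at about 30 V.
- Check linearity with a dilution series and normalise to total protein, since injury alters housekeeping proteins. Spread groups across gels, include a pooled reference on each, and quantify blind.

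For a positive control, incubate uninjured cord homogenate, made without inhibitors or chelators, with 2 to 5 mM calcium at 37 °C for 30 minutes. An EGTA-treated aliquot provides the negative control.

Spend the remaining money on an antibody specific for calpain-cleaved spectrin, validated for blotting and staining in rat. It provides a fallback if the doublet won't resolve, as long as it distinguishes those two controls. If you can embed the frozen segments, take a few cryosections before trimming away the medium and homogenising. Post-fixed and imaged by confocal, these can help localise breakdown, although cell identity will be provisional without markers. A cleavage-site antibody that is specific on blots may still bind other targets in sections, so check that shams are nearly blank and that staining tracks the 145 kDa band before interpreting it.

Fixed-tissue staining with a cell marker would be better if cell identity were the priority, but it is harder to quantify. I would skip activity kits, which measure what calpain can do in a lysate rather than what it cleaved in the animal.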